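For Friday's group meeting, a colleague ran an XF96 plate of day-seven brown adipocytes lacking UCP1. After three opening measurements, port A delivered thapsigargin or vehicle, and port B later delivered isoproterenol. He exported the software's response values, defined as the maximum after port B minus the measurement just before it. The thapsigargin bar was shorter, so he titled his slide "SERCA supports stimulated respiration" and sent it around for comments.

This slide could credit SERCA with part of a response that thapsigargin never reduced. The drug can push resting OCR upward without moving the isoproterenol peak, and the export counts every unit of that push as a unit of inhibition.

He should reopen the kinetic traces and extract three group means: the opening rate B, the rate D just before port B, and the peak P. The replacement slide should show the traces with D − B, P − D and P − B for both groups. Its headline number should be:

Sensitive fraction = 1 − (P − B)thapsigargin / (P − B)vehicle.

If P − B matches between groups, the shorter bar comes from the raised baseline, and the title should say that dependence was not shown. If P − B is lower too, his claim becomes plausible after a toxicity check. Subtracting wells given only thapsigargin would repeat the original mistake.

Limited evidence suggests a fraction near zero in these cells. He can check with SERCA2 knockdown, use FCCP to test for a ceiling, and include combined ATGL and HSL inhibition to show that the assay detects a real loss.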